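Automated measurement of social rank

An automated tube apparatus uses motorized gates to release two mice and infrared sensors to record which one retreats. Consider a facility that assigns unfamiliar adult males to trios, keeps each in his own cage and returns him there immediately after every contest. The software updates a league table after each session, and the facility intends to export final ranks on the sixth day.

Precise recording cannot supply a missing relationship. Strangers meeting only in tubes usually remain unsettled over a week, probably for lack of territorial experience. First let each male host each rival in his home cage for 30 to 60 minutes, giving six encounters per trio. From the opponents' defensive durations, compute A/(A+B). The relatively more defensive animal tends to rank lower, whereas aggression and matched weight say little. Follow with at least seven days of tournaments. Because findings differ between laboratories, verify locally that ranks persist across four round robins.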